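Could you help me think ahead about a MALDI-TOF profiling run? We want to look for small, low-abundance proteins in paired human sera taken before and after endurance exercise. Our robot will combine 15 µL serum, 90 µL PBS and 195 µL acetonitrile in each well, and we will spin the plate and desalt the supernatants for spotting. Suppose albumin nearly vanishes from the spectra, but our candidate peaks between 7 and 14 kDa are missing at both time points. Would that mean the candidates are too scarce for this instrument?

Prepare the serum with water in place of PBS, and measure recovery before judging the instrument. Your wells hold human serum diluted twentyfold overall. At that dilution, water with 60–65% acetonitrile brings down most abundant protein while small, scarce markers as a group mostly stay dissolved. With PBS, the markers leave solution at lower acetonitrile percentages, and that useful range disappears. The spectra you describe could therefore mean that your candidates are at the bottom of the well with the albumin. This loss happens before detection, so a different instrument would receive the same depleted extract.

Set up a pilot as follows.

1. Spike pooled serum with the intact candidates at levels you can readily measure. Standards added at the spotting stage cannot reveal precipitation losses.
2. Dispense 10 µL portions and add 70 µL of water, PBS or 140 mM NaCl.
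3. Add 120 µL acetonitrile to reach 60%, seal, and hold for 1 hour at 20 °C.
4. Spin at 12,000 × g for 10 minutes, using tubes if your plates cannot take that force.
5. Separate and dry the supernatants and pellets, then redissolve them all in the same buffer.
6. Quantify albumin and every candidate in both fractions, since an individual protein can depart from the group.

If a candidate survives in water but is lost with NaCl, that points to salt. If it is lost only with PBS, look to the buffer's pH or ingredients. If it is lost in all three, screen 45–70% acetonitrile in water. Simply easing the PBS method down to 50% is a poor fix, because abundant protein precipitates mainly between 50% and 60%.

Program the robot for water and 60% once the pilot confirms recovery and albumin removal, and assess sensitivity on those extracts.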